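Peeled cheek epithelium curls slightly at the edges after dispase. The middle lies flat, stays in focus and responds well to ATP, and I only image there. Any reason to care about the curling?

No, not for what you are doing. Peeled epithelium commonly curls at its edges once it is freed from the connective tissue, because the layers are under slightly different tension. A center that lies flat, holds focus and responds well to ATP is a good preparation, so I would leave the dispase treatment as it is.

Keep your fields a few hundred micrometers in from the cut edge where you can, since injured cells there can have high resting calcium and release ATP of their own. It also helps to place the sheet so that a raised lip isn't facing the inflow, where it could catch the stream or slow the arrival of your solutions.

The curling would only need attention if it began creeping inward during a recording, or if the middle lifted or drifted when you switched solutions. In that case, a slice anchor with nylon threads or a few fine pins into Sylgard will hold it, and you can trim the rim with a fresh blade. Use just enough restraint to keep it flat without stretching it.

The curl can even be useful. Note which way it rolls relative to the basal surface as you peel, and you have an easy way to tell which side is up after transferring the sheet to the chamber.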